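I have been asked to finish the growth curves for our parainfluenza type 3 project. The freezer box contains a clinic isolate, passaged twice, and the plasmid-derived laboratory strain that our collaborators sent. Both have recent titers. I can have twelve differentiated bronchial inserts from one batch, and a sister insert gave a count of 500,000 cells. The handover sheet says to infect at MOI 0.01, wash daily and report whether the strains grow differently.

One stock was passaged and the other came from plasmids, so matching their titers need not match their loads of defective interfering particles. Those could hold the isolate back even at 0.01, through competition or interferon, and I would blame the strain.

I would prefer MOIs of 0.001, 0.01 and 0.1, but twelve inserts only cover the two ends in triplicate. That means 500 and 50,000 infectious units per insert. I am recording 0.001 as primary now. If any insert stays uninfected, I will repeat at about 0.003 for both viruses.

I will model log titers with a strain-by-dose term and a random effect for insert. If the isolate keeps up at 0.001 but flattens at 0.1, its stock is probably responsible. Lagging at both doses before the plateau would support a strain difference, while lagging only at 0.001 could mean slower spread.

There is little evidence on where interference starts for any given stock. I would therefore follow a high-dose deficit with genome-to-infectivity ratios and rerun both doses using an independent preparation.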